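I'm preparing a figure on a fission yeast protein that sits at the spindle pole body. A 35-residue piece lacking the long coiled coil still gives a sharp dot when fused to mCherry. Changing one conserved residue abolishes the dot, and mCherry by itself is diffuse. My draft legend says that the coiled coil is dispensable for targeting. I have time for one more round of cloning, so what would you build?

Build three matched superfolder GFP fusions of your piece: V206K, which is monomeric, plus V206A and N149Y, which promote dimers. Weak pairing through mCherry could be covering for the coiled coil, and your controls show only that the sequence matters. That concern rests on sparse bacterial evidence, so it needs testing in yeast.

Count the share of fluorescent cells with dots at similar protein levels, checking that each free tag stays diffuse. Keep your legend if V206K localizes. If only the two dimerizing fusions do, change it to say that the piece is sufficient when dimerized.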